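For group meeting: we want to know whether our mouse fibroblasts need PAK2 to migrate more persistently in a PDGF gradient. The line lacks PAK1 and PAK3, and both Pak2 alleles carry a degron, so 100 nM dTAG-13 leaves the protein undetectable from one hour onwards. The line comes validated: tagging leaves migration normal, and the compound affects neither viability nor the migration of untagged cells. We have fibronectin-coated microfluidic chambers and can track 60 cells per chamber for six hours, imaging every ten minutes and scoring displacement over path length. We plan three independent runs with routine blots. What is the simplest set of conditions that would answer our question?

The tempting design is vehicle against dTAG-13, both in a PDGF gradient. Suppose persistence fell, though. We could not tell whether the cells had lost their response to PDGF or simply turned more often under all conditions, which is plausible for a kinase involved in adhesion and protrusion. Our question concerns the increase that the gradient produces, so we need a baseline both with and without PAK2. Medium lacking PDGF provides it. Uniform PDGF would separate spatial sensing from general stimulation, but that is a further question.

Would the protein stay absent inside the device? The degrader is hydrophobic, so chamber walls could absorb some if they are PDMS, and fresh medium could wash it away. However, we can deplete the protein beforehand, recovery would require new synthesis, and degraders act catalytically. Supplying compound on both sides replenishes it and avoids creating a drug gradient alongside the PDGF. That leaves little reason for a separate absorption study.

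We also considered extra specificity arms, but the validation already covers the tag and the compound, and there is no PAK1 or PAK3 to compensate. Untagged cells or a rescue would add little. As for scoring, displacement over path length can fall when cells barely move, because tracking jitter inflates the path. Our existing tracks will reveal any such slowing, and the depleted baseline will help us interpret it without another condition.

So we will run four conditions in the tagged line: vehicle or 100 nM dTAG-13, each with no PDGF or with the gradient. Treatment will start at least an hour before imaging and continue in every feed, with all four conditions in each of the three runs and our routine blots alongside. We will compare the gradient's gain in persistence between treatments, using runs as the replicates. A gain that disappears after degradation means PAK2 is needed, while a preserved gain means it is dispensable. We are confident this can reveal a strong requirement, although a modest contribution may remain unresolved.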